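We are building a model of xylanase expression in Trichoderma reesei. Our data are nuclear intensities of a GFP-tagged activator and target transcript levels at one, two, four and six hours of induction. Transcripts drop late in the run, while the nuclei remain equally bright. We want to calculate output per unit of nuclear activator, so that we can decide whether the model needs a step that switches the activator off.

A nucleus gains fluorescence as tagged activator enters and its GFP matures. When the activator is degraded, its protease-resistant tag can survive, and in this fungus the tag apparently escapes poorly. Intensity is thus F = c(A + G), where A is intact nuclear fusion, G is fluorescent remnants and c is a constant.

With transcript level T, the desired output is T/A. Dividing by brightness instead gives

T/F = (T/A) × A/[c(A + G)].

As G replaces A, this ratio falls even if every remaining activator works as well as before. You could add an off switch to explain what is really protein loss. The priority is to measure A separately.

1. Test both tag orientations in a deletion strain and use one that restores function.
2. At every time point, image the culture and immediately freeze biomass for protein and RNA. Extract protein cold with protease inhibitors.
3. Run an anti-GFP Western blot at about 20 µg per lane, covering the fusion down to free GFP near 27 kDa.
4. Include untagged extract, a much lighter GFP-only load, and a stable fusion to flag extraction damage. Image the GFP-only strain to check its distribution across the nuclear envelope.
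5. Quantify unsaturated bands. Follow the loading-normalized full-length signal and the intact fraction, defined as full-length divided by total GFP-specific signal.
6. If the fraction stays high, T/F is reasonable. Otherwise, blot nuclear fractions and use their normalized full-length band for A. A whole-cell fraction cannot simply correct F, because the fragments' location is uncertain.

A steady T/A gives no reason to add the switch. A falling T/A leaves room for one, although faster transcript decay could also explain it. Check turnover by adding cycloheximide, initially around 50 µM, and comparing band loss with dimming. Treat early intensities cautiously, since maturation takes roughly 30 minutes. No general correction factor is known, so images alone leave T/A undetermined.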